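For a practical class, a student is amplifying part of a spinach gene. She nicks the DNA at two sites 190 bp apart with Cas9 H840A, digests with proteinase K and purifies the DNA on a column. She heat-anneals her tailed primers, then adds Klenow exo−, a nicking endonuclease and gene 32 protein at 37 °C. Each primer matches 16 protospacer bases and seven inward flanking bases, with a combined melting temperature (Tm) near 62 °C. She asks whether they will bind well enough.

**When would the combined Tm mislead her?** It misleads when Cas9 stays bound and apparently stops first-round strands at the opposite protospacer. Only the other primer's 3′ overhang can then pair, so that segment needs its own Tm above 50 °C.

**Does that happen here?** No. Digestion and purification removed Cas9 before Klenow was added, so copies run through the whole opposite primer site.

**What should she do?** She should count all 23 matching bases, accept 62 °C as the relevant prediction and run her existing primers with the usual controls.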